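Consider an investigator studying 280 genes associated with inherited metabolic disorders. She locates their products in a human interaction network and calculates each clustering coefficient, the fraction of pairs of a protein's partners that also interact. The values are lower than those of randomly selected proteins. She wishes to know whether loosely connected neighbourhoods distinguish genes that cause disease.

A control group should share the functions of the genes under study. Metabolic proteins tend to lie in sparse regions whether or not they cause disease, whereas random sets include members of dense complexes. This contrast is biological, so unbiased screening preserves it, and degree matching does not resolve it.

To construct suitable controls, describe the annotated network genes using several dozen broad Gene Ontology process terms, counting ancestors and omitting electronic and interaction-derived annotations. Select a non-disease set of equal size. Its mismatch is Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ are the numbers of disease and control genes with term t. Because one gene contributes to several terms, reduce the mismatch by random single-gene substitutions, retaining only improvements. About 10,000 proposals usually suffice, but confirm that improvement has ceased. Repeat from fresh starts to obtain 1,000 sets, and verify their fit and diversity.

At each clustering quartile, estimate p as the proportion of sets at least as extreme. Present unmatched results alongside. If the deficit disappears after matching, functional composition could account for it.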